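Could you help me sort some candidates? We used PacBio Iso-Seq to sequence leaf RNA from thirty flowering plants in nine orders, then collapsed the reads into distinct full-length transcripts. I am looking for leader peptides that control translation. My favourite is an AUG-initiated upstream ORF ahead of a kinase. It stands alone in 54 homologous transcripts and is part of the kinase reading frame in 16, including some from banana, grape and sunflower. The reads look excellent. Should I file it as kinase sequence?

Keep it for now. Long reads show that fused isoforms exist, but genes with real regulatory upstream ORFs make those too, sometimes in about a quarter of homologous transcripts and across distant lineages. Better sequencing does not make such fusions disqualifying.

1. Calibrate first. Score known regulators, including the S-adenosylmethionine decarboxylase upstream ORF, in your own collection. The plant cutoff of 0.3 is an empirical RefSeq filter, and your sequencing may recover more rare isoforms. Choose a cutoff that retains the known regulators.
2. Score candidates identically. Call a transcript fused when the peptide match falls inside its largest ORF, in any frame, provided that ORF encodes the expected protein. Divide fused by fused plus separate, requiring at least ten transcripts. Yours gives 16/70, or 0.23.
3. If it passes, require the same peptide region in three or more orders, with median pairwise Ka/Ks below 0.5 using one sequence per order.
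4. Label it ambiguous, because a kinase fragment could also pass. Then test whether frameshifting the conserved region, while preserving the start and stop, raises reporter output per mRNA.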